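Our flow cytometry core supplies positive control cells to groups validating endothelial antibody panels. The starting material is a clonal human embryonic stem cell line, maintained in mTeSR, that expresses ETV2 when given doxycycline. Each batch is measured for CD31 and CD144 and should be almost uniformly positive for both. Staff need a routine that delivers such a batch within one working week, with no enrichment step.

Most people would first add doxycycline to mTeSR or Advanced DMEM/F12. Expect the former to leave a sizeable negative minority and the latter a negative majority.

1. Seed 100,000–300,000 single cells/cm² on Matrigel in mTeSR with 10 µM Y-27632. Start densely because numbers will fall.
2. Check for near confluence the next day, then rinse, because leftover mTeSR carries insulin.
3. Feed plain DMEM/F12 containing 1 µg/mL doxycycline, daily for three days. This choice matters most. Insulin lowers purity, so exclude ITS, standard B-27 and Advanced DMEM/F12. Omit serum and growth factors too.
4. Inspect the wells, since colony-like aggregates among the cobblestones suggest unconverted cells.
5. Detach with Accutase at 72 hours and stain. Aim for over 95% double-positive cells, and review formulation and confluence if a batch misses.
6. Log yield as viable harvest × double-positive fraction ÷ cells seeded, so that later batches are sized correctly.

Experience across lines is limited. Before fixing release limits, test 1, 2 and 3 million cells per six-well well in three independent runs.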